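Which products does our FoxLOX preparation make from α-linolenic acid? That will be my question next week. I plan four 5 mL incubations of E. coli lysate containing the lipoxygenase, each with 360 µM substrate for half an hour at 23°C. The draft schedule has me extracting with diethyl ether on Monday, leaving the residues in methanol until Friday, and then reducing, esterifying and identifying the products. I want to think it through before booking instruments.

The wait from Monday to Friday needs attention. Extracts of this reaction contain a 1:1 pair of 9-methoxy-16-hydroxy trienes after being handled in methanol. If all four go into it, I'll have no way to tell whether the pair was there beforehand.

1. I'll make a pilot extract this week, check for triene absorption around 270 nm, and divide it into three before any reduction.

2. One third goes directly to LC/MS. Neither its workup nor the eluent will contain methanol.

3. The other thirds go into methanol and dry acetonitrile, in the same rack at the same temperature. I'll run both after about ten minutes and after four days, looking in negative mode for m/z 323, the value calculated for the free acids. Long storage may be necessary for the pair to form, but that is too uncertain to justify skipping the early run.

4. For identification, I'll reduce and methyl esterify some material and separate it on silica. The program is 0.7% isopropanol in hexane for the first 20 minutes, read at 210 nm, then 5% until 40 minutes, read at 270 nm. I expect any methoxy pair ahead of the mostly erythro 15,16-diol, with the two equal 9,16-diols after that.

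5. I'll confirm the assignments by GC/MS of the trimethylsilyl ethers, both with and without hydrogenation.

6. My report will call the methoxy compounds probable solvent artifacts. Attack by methanol on a surviving 15,16-epoxytriene is the likely route, though unproven. I won't claim that an epoxide lasts half an hour, since the enzyme could make it moments before extraction.

If the pilot shows the pair only in methanol, that storage step goes. If ten minutes is enough, methanol leaves the reduction and esterification too. In either case I'll analyze the four main extracts on Monday itself and try dry acetonitrile at −80°C for the leftovers.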